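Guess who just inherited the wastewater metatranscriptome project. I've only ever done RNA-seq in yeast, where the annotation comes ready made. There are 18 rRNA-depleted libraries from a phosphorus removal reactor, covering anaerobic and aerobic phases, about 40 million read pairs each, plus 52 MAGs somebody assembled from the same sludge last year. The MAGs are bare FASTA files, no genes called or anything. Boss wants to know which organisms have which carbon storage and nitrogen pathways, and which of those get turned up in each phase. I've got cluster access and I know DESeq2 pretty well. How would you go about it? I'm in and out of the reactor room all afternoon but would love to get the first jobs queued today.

I'd annotate the MAGs, map all the libraries to them together, and run DESeq2 one organism at a time. Today, prefix every contig name with its MAG ID, then queue Bakta or Prokka for gene calls, CheckM2 for quality and GTDB-Tk for taxonomy. Ask whether the databases are already installed, and allow roughly 150 GB of memory for GTDB-Tk. Alongside those, run fastp and then SortMeRNA on the reads, since depletion always leaves some rRNA.

Next, dereplicate with dRep at 95% ANI, keeping MAGs above about 70% completeness and below 10% contamination. Run KofamScan on the proteins (keep the detailed output), map with Bowtie2 to one concatenated reference, and count fragments with featureCounts. Try one library first to check strandedness and mapping rate, because the community may have shifted since last year. If less than about half the non-rRNA reads map, classify the remainder and consider adding public sludge MAGs or assembling it with rnaSPAdes.

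For the pathway table, start with phaABC and phaZ for PHA, glgABC, glgP and glgX for glycogen, and ppk1, ppx, pit and pstSCAB for phosphate. For nitrogen, use amoCAB, hao, nxrAB, narGHI, napAB, nirS, nirK, norBC, nosZ and nrfA. KOs don't separate nxr from nar or amo from pmo, so check those with trees. Report missing genes as not detected, and look first at any Accumulibacter, Competibacter, Azonexus and Tetrasphaera relatives.

KofamScan's thresholds can miss real genes in poorly studied bacteria, so revisit the detailed output if pathways have gaps. For each unannotated protein, collect hits with an e-value of at most 1e-5 and at least half the threshold score, and assign a KO only if they all name the same one. Check domains and neighboring genes for any rescued call that decides a conclusion.

The big change from yeast is normalization. Estimate size factors separately for each MAG, so shifts in an organism's abundance or overall activity don't masquerade as gene regulation. Use `~ cycle + phase` if samples are paired within cycles, and skip MAGs with only a few hundred genes detected. Keep each MAG's share of total reads as a separate result.

While you're in the reactor room, get the sampling times and matching phosphate, acetate and nitrate measurements. Expression changes quickly once the acetate is gone, so early and late anaerobic samples may not behave as replicates.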